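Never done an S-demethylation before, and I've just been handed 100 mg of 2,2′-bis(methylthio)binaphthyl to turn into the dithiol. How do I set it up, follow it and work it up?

The usual reagent is sodium tert-butylthiolate in hot DMF, but it can make a 2,2′-bis(methylthio)biaryl lose one sulfur and close to a thiophene. Your more twisted binaphthyl may behave differently, so try 20 mg and check the product's mass before committing the rest. Keep air out throughout because the dithiol readily forms its cyclic disulfide. Ask whether it is a single enantiomer, since you would then need to check the ee after heating.

For the full 100 mg (0.29 mmol), put the substrate and fresh thiolate (about 195 mg, 6 equivalents) in a dry Schlenk flask with a condenser. Cycle three times with nitrogen, add 3 mL of dry, degassed DMF and start at 120 °C, going towards 150 °C only if needed. Work in the hood and vent through an empty trap into bleach, and warn your neighbours, because it smells like a gas leak.

Sample after 20 minutes and then hourly. Shake a drop with dilute HCl and ethyl acetate, and immediately run TLC in about 5% ethyl acetate in hexane, plus LC-MS, ideally APCI. Look for starting material (mass 346), then monothiol (332), then dithiol (318). Disulfide (316) also counts as successful cleavage, but stop if dinaphthothiophene (284) grows, since reduction won't rescue it. The second methyl is slower, so if it stalls, cool and add another 3 equivalents before reheating.

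When finished, cool in ice and add 10 mL of degassed 1 M HCl under nitrogen. Extract with ethyl acetate, wash several times with water or 5% LiCl to remove DMF, dry and evaporate in the hood. The theoretical yield is 92 mg. NMR should show loss of the SMe singlet near 2.4 ppm and a new SH signal near 3.3. Disulfide and thiophene both lack these signals, so distinguish them by mass. Triturate with cold hexane or use a quick silica plug, then freeze under nitrogen. Rinse acid off the glassware before bleaching it.

If you get disulfide, reduce it with sodium borohydride in THF and ethanol, then acidify. If cleavage won't finish or ring closure competes, sodium in liquid ammonia is the fallback, with experienced help, though it can over-reduce naphthalenes.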